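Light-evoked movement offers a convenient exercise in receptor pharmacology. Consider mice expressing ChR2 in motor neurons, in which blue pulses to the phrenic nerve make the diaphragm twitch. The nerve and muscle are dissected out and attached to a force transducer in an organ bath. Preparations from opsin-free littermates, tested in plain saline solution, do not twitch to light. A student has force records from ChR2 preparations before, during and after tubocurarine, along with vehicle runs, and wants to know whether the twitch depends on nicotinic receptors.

The choice of controls depends on how light could reach the measured response. In an awake mouse, a drug that lowers activity may change the reaction to visible flashes. Movement during illumination then cannot be assigned to the opsin unless it exceeds that of opsin-free mice given the same drug and light.

Here the tissue is in an organ bath. No animal is present to see the pulses or be roused by them, and the littermate preparations already show that illumination alone does not excite the tissue. The standard comparison within each preparation is appropriate, with no need for an additional drugged opsin-free group.

Measure twitch amplitude as peak force minus resting force. Average several twitches at baseline, after the drug effect has levelled off, and after washout, using the same light settings throughout. Calculate fractional block as 1 − (amplitude in drug ÷ baseline amplitude), and compare it with the vehicle runs to allow for fatigue. Treat each animal as one replicate. A marked loss of force that reverses on washing supports dependence on nicotinic transmission.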